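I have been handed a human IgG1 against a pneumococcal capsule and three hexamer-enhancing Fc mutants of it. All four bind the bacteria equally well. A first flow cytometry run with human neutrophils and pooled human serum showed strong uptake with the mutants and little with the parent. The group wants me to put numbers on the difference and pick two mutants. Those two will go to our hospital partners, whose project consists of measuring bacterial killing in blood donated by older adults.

Before I trust a weak parent curve, I should ask whose complement these antibodies will meet next. A wild-type human IgG1 can look nearly inactive in human serum yet drive uptake in mouse serum and protect mice. If I were choosing for a mouse study, human serum alone could exaggerate the mutants' advantage, and I would add 2.5% serum from the recipient strain with its own heated control.

These antibodies are going into human blood, though. The screen and the intended use share a complement species, so human serum is the right choice and I can proceed as usual.

Binding is already matched, so I will titrate each mutant and the parent twofold from about 8 µg/mL. I will opsonize fluorescent bacteria for 20 minutes at 37°C in 2.5% pooled human serum depleted of IgG and IgM, which keeps the donors' own antibodies from contributing. Then I will add one neutrophil per ten bacteria, shake for 30 minutes, fix, and read mean neutrophil fluorescence.

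The plate needs wells with no antibody, wells with an irrelevant IgG1, and every candidate in serum heated at 56°C for 30 minutes. Heating should abolish any uptake that depends on complement. I will also check by confocal microscopy that the bacteria are inside the cells, since attached bacteria fluoresce too.

For each mutant, the advantage is the parent concentration divided by the mutant concentration that gives equal uptake. If the parent never reaches my chosen level, I will use its highest tested concentration and report the ratio as a lower bound. The raw curves will go in the report as well.

Finally, I will confirm the best two in 5% normal human serum, because the donated blood will contain natural antibodies. If they hold up there, I will send them to the hospital.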